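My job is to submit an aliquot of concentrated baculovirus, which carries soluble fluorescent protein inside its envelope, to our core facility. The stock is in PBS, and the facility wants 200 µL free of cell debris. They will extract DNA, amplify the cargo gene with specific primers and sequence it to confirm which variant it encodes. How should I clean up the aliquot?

Leftover insect DNA is the first worry that comes to mind, but the specific primers take care of it. I'd ordinarily use a syringe filter, which means subjecting a delicate assembly to a separation that might shake out its loosest contents. That could well happen here. Filtering concentrated baculovirus can greatly diminish protein delivery, probably by damaging the envelope, even as the gene titre barely falls.

To mislead me, though, the loss would have to affect what is being read. The facility wants the genome, and its extraction will discard the protein anyway. A particle that has spilled all its cargo gives the same sequence as a full one.

I'll pass enough stock through a 0.45 µm PVDF syringe filter to collect 200 µL in a clean tube, label it and send it off.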